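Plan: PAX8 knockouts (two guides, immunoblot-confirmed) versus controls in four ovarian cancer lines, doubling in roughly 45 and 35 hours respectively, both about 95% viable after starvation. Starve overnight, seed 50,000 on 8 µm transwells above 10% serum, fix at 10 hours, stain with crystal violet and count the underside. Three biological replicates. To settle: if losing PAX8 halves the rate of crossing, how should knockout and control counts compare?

Your cells arrive on the membrane starved and freshly detached. They spend the first hour or two settling and spreading, then sense serum and begin squeezing through the pores. Could the controls simply outgrow the knockouts in that time? Even at full speed, ten hours gives about a 1.22-fold increase for controls and 1.17-fold for knockouts. That would lower the knockout count by only about 4%, and starvation probably narrows the gap further. It cannot mimic a halving.

Death is similarly unlikely to matter. Both populations are about 95% viable after starvation and are now moving towards serum. Nearly half the knockouts would have to die or detach selectively within ten hours to produce the same result, and nothing here suggests that.

You should expect knockout counts to be about half the control counts, or roughly 48% with the full growth difference included. For example, 200 control cells per field would correspond to about 95 to 100 knockout cells. Provided the upper surface is wiped as usual and the controls have not approached a plateau, that difference can reasonably be read as reduced crossing.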